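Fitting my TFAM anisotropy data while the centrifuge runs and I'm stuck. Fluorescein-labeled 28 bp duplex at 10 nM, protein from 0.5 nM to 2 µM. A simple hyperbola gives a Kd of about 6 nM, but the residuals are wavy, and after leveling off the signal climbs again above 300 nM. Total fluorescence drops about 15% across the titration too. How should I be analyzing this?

Use the quadratic binding equation, because your 10 nM probe exceeds the apparent Kd and depletes free protein. Half-saturation takes 5 nM bound protein on its own, so the true Kd could be around 1 nM or tighter.

Fit fraction bound as f = [(P + D + Kd) − sqrt((P + D + Kd)² − 4PD)]/(2D), where P and D are total protein and DNA. Include only points through the first plateau, up to roughly 100 to 200 nM. The second rise is probably additional TFAM loading onto the duplex, or possibly aggregation. Show those points, but state that you excluded them. A protein-only blank will reveal scatter.

Account for quenching by fitting r = [(1 − f)rfree + Qf·rbound]/[(1 − f) + Qf], where Q is the bound/free intensity ratio at the first plateau. Calculate intensity as parallel plus twice the G-corrected perpendicular signal. If you added protein serially, check dilution first, since that could explain the 15% without affecting anisotropy.

If the Kd confidence interval approaches zero, report an upper limit. Then repeat with 0.5 to 1 nM probe, or raise the salt to weaken binding if the signal is too low. Should the residuals stay wavy, titrate 100 nM DNA to measure how much protein saturates it before trying a cooperative model.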